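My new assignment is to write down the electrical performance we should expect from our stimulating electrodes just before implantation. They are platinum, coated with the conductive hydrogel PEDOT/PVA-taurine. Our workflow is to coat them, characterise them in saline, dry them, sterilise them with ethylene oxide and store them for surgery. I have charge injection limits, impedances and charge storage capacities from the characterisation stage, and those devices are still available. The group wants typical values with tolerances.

Above all, I need to measure the charge injection limit again once these devices have been sterilised, aerated and fully rehydrated. I expect it to have fallen, so copying the existing numbers could promise more charge than the implants can safely deliver. Storage capacity would be a poor shortcut, as it may look normal at first despite the loss.

I'll match the original saline conditions and phase width. With charge-balanced biphasic pulses, I'll find the current that brings polarisation to −0.6 V against Ag/AgCl, where polarisation means the final cathodic voltage less the access voltage. Multiplying by phase width and dividing by geometric area gives the limit.

Each device gets a mean across its sites and an after-to-before ratio. Only the sterilised means go into my typical values and tolerances.

Support for this drop is limited and doesn't separate drying from gas exposure, so I'll include some devices that are merely dried and rewetted. I'll also note that safe limits in tissue require another polarisation check after implantation.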